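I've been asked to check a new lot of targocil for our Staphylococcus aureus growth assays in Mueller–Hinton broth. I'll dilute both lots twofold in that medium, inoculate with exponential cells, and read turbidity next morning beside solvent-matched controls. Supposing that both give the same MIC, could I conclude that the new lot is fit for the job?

DMSO might suppress growth, but the solvent controls would reveal that.

I do pause at judging a drug in artificial medium, where organisms can look deceptively vulnerable. Cultured heartworm larvae, probably being frail, are paralysed far more readily than those from animals. Targocil has its own version: in non-dividing cells in serum, even 128 µg/ml leaves D-alanylated teichoic acid elevated, whereas first-step inhibitors prevent the rise. A broth result would oversell it there.

But that error needs a conclusion that travels beyond the test conditions. This lot is destined for multiplying cells in the very same broth, and growth inhibition is exactly what we want from it. An ordinary MIC measures that directly.

So matching MICs, with healthy growth in the controls, would show equivalent activity within the twofold resolution of the assay. I'll run the plate as planned and release the lot if they match.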